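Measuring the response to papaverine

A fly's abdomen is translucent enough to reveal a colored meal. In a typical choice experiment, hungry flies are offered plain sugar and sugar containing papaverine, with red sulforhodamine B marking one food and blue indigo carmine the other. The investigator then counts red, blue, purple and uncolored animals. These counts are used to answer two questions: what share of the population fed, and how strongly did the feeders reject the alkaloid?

Both answers depend on which dye accompanies the papaverine, because this compound makes indigo carmine harder to see as time passes. When the two are combined, an animal that ate only papaverine may appear unfed, and one that sampled both foods may appear to have refused it. Feeding is undercounted and rejection is overstated. The customary reversal of dyes on half the plates still leaves half of this bias.

The assignment is therefore fixed. Papaverine food always receives sulforhodamine B (0.5 mg/mL), and plain sucrose always receives indigo carmine (0.25 mg/mL). Food positions alternate, while separate plates offering sucrose in both colors reveal any dye preference.

Participation is the fraction of all flies that are colored, and it must reach 50% on each plate. Preference is (red − blue)/(red + blue + purple), with negative values denoting rejection.

This precaution rests on qualitative observation, and the mechanism is not established. It can be checked by comparing dyed foods with and without papaverine before and after the full storage and feeding period. For compounds that leave both dyes visible, reversal remains good practice.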